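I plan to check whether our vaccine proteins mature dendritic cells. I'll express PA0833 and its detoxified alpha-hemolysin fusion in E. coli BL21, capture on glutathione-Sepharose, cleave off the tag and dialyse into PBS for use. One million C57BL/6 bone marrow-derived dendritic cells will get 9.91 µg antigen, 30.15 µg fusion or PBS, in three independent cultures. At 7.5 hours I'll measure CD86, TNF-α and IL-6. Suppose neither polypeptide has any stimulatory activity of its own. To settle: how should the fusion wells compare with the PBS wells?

With an inactive polypeptide, the fusion wells should in principle match PBS. However, BL21 makes lipopolysaccharide, which glutathione capture, tag cleavage and dialysis do not reliably remove. These cells respond through TLR4 to roughly 0.1–1 ng/ml. Even 0.1 ng per µg of protein, a modest carryover, would put about 3 ng into a 1 ml fusion culture, three times the antigen wells' dose at equal contamination. PBS controls for none of this. I need to remove and measure endotoxin, and include protease-digested protein or TLR4-deficient cells. As planned, the fusion wells will very likely show higher CD86, TNF-α and IL-6 than PBS because of endotoxin.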